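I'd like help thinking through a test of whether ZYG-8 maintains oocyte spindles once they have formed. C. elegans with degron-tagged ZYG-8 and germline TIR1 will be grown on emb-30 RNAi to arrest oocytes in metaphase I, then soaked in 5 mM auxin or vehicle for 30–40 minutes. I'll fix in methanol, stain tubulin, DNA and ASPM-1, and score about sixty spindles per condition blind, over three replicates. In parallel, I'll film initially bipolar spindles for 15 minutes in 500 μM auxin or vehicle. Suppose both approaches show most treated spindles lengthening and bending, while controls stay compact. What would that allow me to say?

The first thing to check is whether the spindles formed before ZYG-8 disappeared. Each gonad arm ovulates roughly every 20 minutes, so a 30–40 minute soak could add up to two to four new oocytes per worm, probably fewer as ovulation slows off food. Some fixed spindles could therefore have assembled during depletion. Your movies resolve this, because you watch already bipolar spindles deteriorate. Degradation can act within minutes in exposed oocytes, and a change within 15 minutes would itself show that it was fast enough.

The arrest deserves thought too. Metaphase I normally lasts only minutes, whereas emb-30 RNAi can hold it for an hour or more, giving force imbalances longer to deform a spindle. For arrest alone to explain the result, however, equally arrested controls would have to deform as well, and yours stay compact. Arrest could increase the severity, but it is also what lets you separate maintenance from assembly and anaphase. It limits what you can say about the size of the defect in normally progressing oocytes without undermining the maintenance test.

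Finally, 5 mM auxin is a high dose and could have effects of its own. These would have to deform most spindles at a tenfold lower concentration too, within 15 minutes, which is unlikely even allowing for better access in dissected oocytes. Treating a TIR1 strain without the degron would settle it. Agreement with live imaging also excludes methanol fixation as the cause.

You could conclude that ZYG-8 is continuously required to maintain the length and shape of already assembled spindles in metaphase I-arrested oocytes, separately from any role in building them. The result would not yet tell you whether it acts through microtubule dynamics, motor forces or its kinase activity.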